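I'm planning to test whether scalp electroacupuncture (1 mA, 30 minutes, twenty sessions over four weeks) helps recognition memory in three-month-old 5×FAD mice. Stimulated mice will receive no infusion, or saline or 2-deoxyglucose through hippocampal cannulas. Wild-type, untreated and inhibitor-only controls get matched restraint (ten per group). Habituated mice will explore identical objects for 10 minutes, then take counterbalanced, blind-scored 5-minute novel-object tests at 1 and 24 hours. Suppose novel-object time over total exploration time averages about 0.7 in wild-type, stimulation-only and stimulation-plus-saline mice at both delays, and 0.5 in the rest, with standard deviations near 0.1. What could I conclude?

A score of 0.5 is chance, while 0.7 is a clear preference for the novel object. With ten mice per group, that gap is about two standard deviations and roughly four and a half standard errors, so it is unlikely to be noise.

Could genotype, surgery or treatment simply have changed how much the mice move? Your score divides by each animal's own exploration, so a mouse that explores for 20 seconds and one that explores for 40 can both score 0.7. With objects and positions counterbalanced, activity alone cannot favour the novel one. To matter, the low-scoring mice would have to explore so little that they never learned the objects or barely sampled them at test. Ten minutes of familiarisation after habituation is generous, and a few stray sniffs would give widely scattered ratios, whereas yours cluster near 0.5. Restraint is matched, and the saline group performs well despite cannulas and infusions. Movement is therefore an unlikely explanation.

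The informative comparisons are stimulation against no treatment, which gives the benefit, and stimulation plus 2-deoxyglucose against stimulation plus saline, which isolates the drug's effect.

You could conclude that these 5×FAD mice have impaired recognition memory at both 1 and 24 hours, and that electroacupuncture brings their performance to about the wild-type level. Hippocampal 2-deoxyglucose abolishes that benefit, consistent with the improved performance requiring hippocampal glucose metabolism.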